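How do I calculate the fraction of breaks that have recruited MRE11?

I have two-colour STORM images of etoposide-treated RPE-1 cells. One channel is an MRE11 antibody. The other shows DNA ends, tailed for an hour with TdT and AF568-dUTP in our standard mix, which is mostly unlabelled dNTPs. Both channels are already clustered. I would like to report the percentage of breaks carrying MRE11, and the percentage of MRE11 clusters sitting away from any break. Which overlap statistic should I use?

Both percentages depend on which breaks are visible, so I would relabel before calculating either. TdT is thought to use unlabelled dNTPs much faster than AF568-dUTP. In a short reaction dominated by them, some ends probably receive no fluorophore. Those breaks vanish from your denominator, and any MRE11 on them gets scored as being away from a break.

Pre-extract, fix and wash fresh samples. Cover each with about 100 µL of TdT buffer holding **50 µM dye-dUTP against just 10 µM natural dNTPs**, plus around 4 µL of TUNEL kit enzyme. **Allow 12 hours at 37 °C** in a dark, very humid box. Follow with three PBS washes, a 30-minute block and then your antibody.

These numbers were tuned qualitatively in one lab, and it is unclear whether the 10 µM refers to each dNTP or their sum. Begin with the sum. Then vary that concentration and the incubation on matched etoposide samples, looking for the point where background-subtracted counts stop climbing while a minus-TdT control stays low.

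For the statistic, count the overlaps in each nucleus. Scatter one channel's clusters at random within that nucleus about 20 times, recounting each time, and calculate:

Enrichment = observed overlaps / mean randomized overlaps

A value of 1 is chance. Report it beside your percentages and compare it with untreated cells, because crowding alone produces overlap.

TdT also labels free 3′ ends other than double-strand breaks, so include two controls. Neocarzinostatin at 200 ng/mL for one hour should increase enrichment with MRE11. Hydroxyurea at 1 mM for four hours stalls forks with little breakage and should not.

Finally, absolute detection efficiency remains unknown even at the plateau. Write "fraction of detected ends", and do not treat an unpartnered MRE11 cluster as proof that no break is there.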